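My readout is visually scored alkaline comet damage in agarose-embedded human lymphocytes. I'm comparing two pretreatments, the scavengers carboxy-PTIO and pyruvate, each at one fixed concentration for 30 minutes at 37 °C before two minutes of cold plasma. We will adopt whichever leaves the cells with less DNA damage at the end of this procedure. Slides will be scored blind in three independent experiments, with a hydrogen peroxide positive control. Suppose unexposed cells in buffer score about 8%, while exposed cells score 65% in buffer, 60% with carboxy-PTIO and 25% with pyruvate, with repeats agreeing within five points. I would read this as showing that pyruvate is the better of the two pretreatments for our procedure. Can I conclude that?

My score reflects DNA migrating out of nucleoids because of strand breaks and alkali-labile sites. Pyruvate beats carboxy-PTIO by 35 points, with repeats agreeing within five. Visual scoring is coarse, but it is blind, and that gap is too large for scoring scatter. Compression at the top of the scale might hide a difference between 60% and 65%, but it wouldn't reverse 25% and 60%.

Could carboxy-PTIO be protecting against plasma while causing breaks of its own? Without a scavenger-only arm I can't tell. But I'm choosing on the damage left after the whole procedure, and any damage the pretreatment causes rightly counts against it. That arm could explain the ranking without changing it. Likewise, pyruvate may simply consume peroxide outside the cells, but that still spares their DNA.

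Could pyruvate leave damage that I don't see? Crosslinking would hold DNA in the head and mimic protection, but pyruvate is an ordinary metabolite with no plausible crosslinking activity here, and its reaction with peroxide yields acetate, carbon dioxide and water. Losing the worst-hit cells could also lower the score. However, agarose holds cells in place, and pyruvate would have to make a large share of them vanish after a two-minute exposure, when even unprotected cells remain scorable. Some oxidized bases escape the standard assay, so my claim covers comet-detectable damage, though removing peroxide should reduce those lesions too.

The 8% baseline shows that handling contributes little, and the response to plasma in buffer shows that the assay detects damage, with the peroxide control as a further check. One concentration of each can't establish which compound is more potent in general, or which reactive species is responsible, but I'm only choosing between these two recipes as they will be used.

If the numbers come out this way, I can conclude that pyruvate is the better of the two pretreatments for our procedure. I'll run the comparison as planned and adopt it on that result.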